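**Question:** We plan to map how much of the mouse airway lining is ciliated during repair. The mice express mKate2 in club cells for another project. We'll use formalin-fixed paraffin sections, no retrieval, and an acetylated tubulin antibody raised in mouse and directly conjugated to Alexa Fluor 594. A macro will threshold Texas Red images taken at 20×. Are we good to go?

**Best answer:** People will warn about mouse-on-mouse background, but that comes mainly from anti-mouse secondaries, which your direct conjugate avoids.

My concern is that you're relying on a harsh treatment to silence something already in the sample. Compact, stable structures often ride out conditions that wreck their surroundings. In RNA biochemistry, the detergent Empigen strips off loosely associated proteins, yet the exon junction complex, clamped around its RNA, stays put.

Your holdout would be the reporter. Any club cells still shining would be scored as ciliated, making repair look more complete than it is. They should appear as filled cell bodies, easily shrugged off as autofluorescence.

In airway, mKate2 can keep its own fluorescence through fixation, wax and dewaxing, and your filter collects it along with Alexa Fluor 594. Switch to an Alexa Fluor 647 conjugate. First image a DAPI-only reporter section beside equally injured reporter-negative tissue, using identical settings in every channel. Then run your macro on the reporter-only image from the 647 channel, and proceed if it returns almost nothing.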